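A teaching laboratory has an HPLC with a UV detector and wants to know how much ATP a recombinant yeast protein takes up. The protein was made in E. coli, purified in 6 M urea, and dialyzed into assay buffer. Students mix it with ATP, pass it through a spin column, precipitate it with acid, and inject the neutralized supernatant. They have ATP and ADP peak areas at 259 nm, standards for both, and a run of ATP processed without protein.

Most people would subtract the protein-free run and divide by the amount of protein. To see what that yields, consider where a peak comes from.

For either nucleotide, the moles extracted have three sources. An amount C slips through the column or comes from reagents. Each mole of monomer brings b moles from purification, and incubation changes that by g. With P moles of recovered monomer, the measured amount is

S = C + P(b + g).

The protein-free run measures C, so (S − C)/P equals b + g. This represents uptake only if b is zero. Yet ATP and ADP, apparently from the host, can stay with a protein through urea and long dialysis, and they absorb exactly as added nucleotide does.

Two unknowns require a second equation. Protein that never meets added ATP supplies it:

S₀ = C₀ + P₀b,

where C₀ comes from buffer alone. It follows that

g = (S − C)/P − (S₀ − C₀)/P₀.

The procedure measures each term.

1. Extract some freshly dialyzed protein to see what it carries.
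2. Incubate replicates of protein with ATP, the same batch without ATP, ATP alone, and buffer.
3. Desalt them identically, and measure recovered protein before adding acid.
4. Extract in the cold and neutralize promptly, checking recovery with known spikes.
5. Calibrate in a matrix shown to lack nucleotide, because protein extract would add its own content to the intercept.
6. Resolve ATP from ADP, and inject solvent before the no-ATP samples to exclude injector carryover.
7. Convert areas to moles and report b + g, b, and g. Accept uptake only when g exceeds replicate uncertainty.

The sparse evidence available suggests that b is small, so it matters most when occupancy is low. Drop it only after finding it negligible in your batch. Note that g misses one-for-one exchange and that column losses make occupancies lower bounds. A rapidly dissociating complex needs an equilibrium measurement.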